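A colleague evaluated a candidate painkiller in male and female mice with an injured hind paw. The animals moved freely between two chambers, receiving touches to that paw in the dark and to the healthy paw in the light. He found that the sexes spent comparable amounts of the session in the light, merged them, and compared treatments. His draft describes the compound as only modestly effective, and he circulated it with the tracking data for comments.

Most people would begin as he did, by checking totals for a sex difference and then merging. However, totals cannot show who learned. One sex may steadily abandon the dark while the other stays at a similar average throughout. The second gives a painkiller no avoidance to lessen, so "modestly effective" could describe a strong effect averaged with an uninformative test.

He should plot individual light percentages across six five-minute periods and subtract the first from the last. The essential revision is to establish, separately for each sex, that vehicle mice favor darkness yet progressively leave it, reporting their average change, its confidence interval and how many increase. Sex-specific failure has only slight evidence behind it, so he should check without presuming it.

A sex that fails belongs in the figure, marked inconclusive. For one that passes, he should test the treatment difference in change directly. Merging is defensible only when both pass and agree, with a treatment-by-sex-by-period mixed model as support. Crossings and withdrawal thresholds should accompany the result to address sedation and sensory effects.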